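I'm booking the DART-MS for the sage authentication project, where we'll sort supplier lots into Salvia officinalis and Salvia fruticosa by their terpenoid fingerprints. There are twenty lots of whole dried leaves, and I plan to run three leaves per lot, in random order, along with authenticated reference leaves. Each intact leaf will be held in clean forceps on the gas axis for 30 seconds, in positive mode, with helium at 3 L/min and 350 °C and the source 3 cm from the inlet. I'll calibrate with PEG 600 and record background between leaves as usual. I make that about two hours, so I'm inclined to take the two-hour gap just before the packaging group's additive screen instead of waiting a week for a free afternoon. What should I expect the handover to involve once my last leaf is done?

Sixty leaves at 30 seconds each means half an hour of heating sage directly in front of the inlet, before counting the references. The leaves are covered in resinous glands, and an intact one at 350 °C will release far more material than you need for a spectrum. Dry leaves may also scorch and shed hairs or crumbs into the gas stream.

Cineole, camphor and thujone are volatile and should clear quickly. The heavier diterpenes, triterpene acids and waxes are the concern, because they can condense on cooler parts of the ceramic tube and inlet, then bleed off whenever hot gas reaches them. The obvious sage peaks could therefore fade between leaves while a persistent background builds underneath.

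Your random order and intervening backgrounds should limit the effect on your own classification, and a brief PEG calibration is a small load by comparison. But subtracting background leaves the deposit in place for the packaging group. Plant fatty acids can give the same ions as their lubricants, and sage diterpenes can overlap with rosin components from adhesives, sometimes with identical formulas that accurate mass cannot separate. Residue can also compete for charge or partly obstruct the inlet, weakening a real additive signal. They would risk both false hits and missed compounds.

I would therefore expect the handover to involve cooling the interface, removing and cleaning the accessible inlet parts, reheating, and checking the blank and calibration. A few minutes of hot helium is unlikely to be enough. I am fairly confident you will need a clean, though less sure how long it will take. Allow an hour or two, and longer if material has travelled beyond the outer inlet. Your estimate already gives you under two minutes per leaf, so the gap has no room for that.

Take the free afternoon next week and include the cleaning in your booking. Save a blank before the first leaf, and hand over once a fresh blank at operating temperature matches it.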